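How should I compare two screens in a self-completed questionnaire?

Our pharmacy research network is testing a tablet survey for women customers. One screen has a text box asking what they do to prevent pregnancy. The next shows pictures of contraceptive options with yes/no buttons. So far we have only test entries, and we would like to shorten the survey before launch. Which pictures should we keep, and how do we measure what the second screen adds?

Keep them all, including the implant and the injection. The tempting cut is to drop clinic methods because users will surely type those in. But a text box depends on what comes to mind, and substantial modern use can go unmentioned until each method is named. In some settings, implant and injectable reports can double. An old implant may not feel like something one is doing, although that explanation is untested.

Give each picture a name and a short description. Show every unmentioned method to every respondent, whether she typed "nothing" or "the pill". Put "in the past month" on both screens, and lock the text box before she advances so that the original answer survives.

Settle your categories before launch, for example by treating only withdrawal and periodic abstinence as traditional. Calculate the shares using modern only (M), traditional only (T), both (C) and neither, applying any survey weights. Do this for the text alone, then for both screens together, and subtract.

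The modern gain is ΔM + ΔC. If each woman is assigned her most effective method, the traditional gain is ΔT, and you should expect it to be the smaller one. If every method counts, it is ΔT + ΔC, and the modern gain can still rival it. Declare a primary rule and report both. Specify percentage points or relative change too, since a low baseline magnifies relative traditional gains.

As an arithmetic check, nonuse must decline by ΔM + ΔC + ΔT. A before-and-after table will show who was newly identified and who added a method.

The evidence is mixed across research groups, and interview findings may not carry over to your tablets or wording. Run a pilot and review each method by pharmacy and by assisting staff member. Taps can also overstate use, so request insertion or injection dates.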